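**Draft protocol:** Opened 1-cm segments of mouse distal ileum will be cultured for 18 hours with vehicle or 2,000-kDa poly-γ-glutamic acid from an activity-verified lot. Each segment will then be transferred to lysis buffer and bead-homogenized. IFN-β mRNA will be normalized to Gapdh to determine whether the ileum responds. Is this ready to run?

**Comments:** An inactive agonist is the usual fear, but your verified lot covers that.

My concern is that the transfer sorts the sample before lysis. If the parts that carry a signal also come loose most readily, sorting erases the difference between groups. In flies lacking parkin, isolating mitochondria hides most of a damage mark, probably because the damaged ones enter discarded fractions.

Your discarded fraction is the medium, into which villi detach overnight. They can account for all the detectable induction, so you could call the ileum unresponsive despite excellent yield and Gapdh values. Revise as follows.

1. Pair treated and control segments within each mouse by Peyer's patch status, because villi from patch-bearing segments can respond most.
2. Harvest on ice, rinsing the segment and well with cold PBS.
3. Collect all the medium with a wide-bore tip and add both rinses.
4. Spin at about 500 × g for five minutes at 4 °C. In a pilot, look for villi in the pellet, and spin longer if fragments remain suspended.
5. Lyse the pellet at once, and assay it separately from the segment.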